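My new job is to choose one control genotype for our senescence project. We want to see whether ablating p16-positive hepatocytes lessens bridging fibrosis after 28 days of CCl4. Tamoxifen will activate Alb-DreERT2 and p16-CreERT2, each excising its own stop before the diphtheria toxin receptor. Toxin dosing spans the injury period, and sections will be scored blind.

What am I calling zero without having measured it? Most of the liver, held off by one cassette. A mechanism meant to abolish something often merely reduces it. Speech software set to erase the natural variation in a speaker's vowels can still deliver much of it to the headphones, probably through tracking and filtering errors. I can't read the outcome off the design.

Dre will clear its stop across the hepatocytes, and even rare escape past the second could kill many cells over a month. That probably explains why this dosing can add mild fibrosis without Cre. If I dropped Dre to match the p16 knock-in, only my ablated mice would bear that damage, and I would undervalue the treatment.

I'll therefore request Alb-DreERT2 littermates with the receptor allele and no p16-CreERT2. They get the same CCl4, tamoxifen and toxin as everyone else. I'll note the unmatched knock-in in the methods, and score zones separately, watching for periportal and midlobular collagen away from the usual pericentral injury.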